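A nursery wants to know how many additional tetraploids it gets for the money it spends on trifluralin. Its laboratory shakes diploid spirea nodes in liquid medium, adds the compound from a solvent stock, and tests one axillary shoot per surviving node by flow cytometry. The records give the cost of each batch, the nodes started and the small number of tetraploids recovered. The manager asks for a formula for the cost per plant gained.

Let b be the tetraploid yield per starting node without trifluralin. Shaking with solvent can produce tetraploids and mixoploids even from diploid axillary buds, so b cannot be assumed zero. If the drug changes yield by d, the records show t = b + d. Hence N nodes gain N(t − b) plants, each costing C/[N(t − b)], where C is drug spending.

Because b is poorly known, measure it in an equally large, concurrent solvent-only group, shaken and screened identically. If the confidence interval for t − b includes zero, no gain is established and the cost has no upper bound.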